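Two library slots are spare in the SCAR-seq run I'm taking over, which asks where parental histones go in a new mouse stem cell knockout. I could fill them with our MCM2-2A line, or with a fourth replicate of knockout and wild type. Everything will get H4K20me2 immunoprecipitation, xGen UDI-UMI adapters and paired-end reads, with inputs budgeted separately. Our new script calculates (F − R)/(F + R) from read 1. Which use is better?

As designed, the run has to deliver a direction without containing anything whose direction is known. In any such measurement, repetition improves precision but can't tell me whether the axis is upside down. A reference that sits at zero can't tell me either, because zero looks the same both ways up.

Here the nearly symmetric wild type is that zero, and the knockout could believably lean either way. If read 1 isn't the strand that our script assumes, four replicates will agree on leading when the truth is lagging, or the reverse.

There is a specific reason to expect this. With xGen UDI-UMI adapters, SCAR-seq is reported to sequence the complement of the nascent strand. I couldn't have deduced that from a drawing of a Y-adapter, and the source, a note citing the manufacturer, doesn't explain it.

MCM2-2A gets the slots, then, because its parental histones strongly favour the leading strand. I'll change the script to (R − F)/(R + F), checking that no upstream step also swaps the strand files, and process all the libraries identically. The control should dip below zero left of initiation zones and rise above it on the right. If I see the mirror image, my sign is inverted, and I'll fix it for the whole run before assigning a strand to the knockout.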